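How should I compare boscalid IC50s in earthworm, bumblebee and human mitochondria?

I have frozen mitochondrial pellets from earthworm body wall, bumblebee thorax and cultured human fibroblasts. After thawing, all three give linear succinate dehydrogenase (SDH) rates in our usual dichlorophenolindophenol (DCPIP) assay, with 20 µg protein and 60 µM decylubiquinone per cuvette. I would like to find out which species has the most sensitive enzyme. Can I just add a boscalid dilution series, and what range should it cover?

I would change the assay first. Boscalid occupies the quinone site, so your decylubiquinone competes with it and makes it look weaker. For simple competition, IC50 = Ki × (1 + [Q]/Km). Worms, bees and humans need not share a Km, so the error may not cancel in a ratio. Measure succinate:cytochrome c reductase, which runs on the quinone already in your membranes.

Make up 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Leave out quinone, and also antimycin, because you need complex III working. Replace your fixed 20 µg with whatever amounts give similar uninhibited SDH activity, as IC50 shifts with the activity in the cuvette.

Preincubate with succinate and then boscalid, from nanomolar up to several hundred micromolar or the solubility limit. Species can be over a hundredfold apart. DMSO slows respiratory enzymes, so hold it constant.

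Start with 50 µM oxidized cytochrome c and record the rise at 550 nm. Subtract the rate that survives 10 mM malonate, then fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the DMSO-only rate and h the slope.

Now rerun each species with 20 mM glycerol-3-phosphate replacing succinate. Those electrons skip SDH but use the same native quinone and complex III. A far higher IC50, usually over tenfold, pins your result on SDH. If this route is inhibited, test its dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase, although added quinol makes the latter only a rough guide. If a control IC50 comes near the succinate value, say that both SDH and complex III may contribute.

How much quinone distorts SDH results is not well established. You can check by adding 80 µM decylubiquinone to a partly inhibited cuvette and its vehicle control, which should lower percent inhibition. Your final IC50s describe this pathway under these conditions, so don't present them as binding constants or animal toxicity.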